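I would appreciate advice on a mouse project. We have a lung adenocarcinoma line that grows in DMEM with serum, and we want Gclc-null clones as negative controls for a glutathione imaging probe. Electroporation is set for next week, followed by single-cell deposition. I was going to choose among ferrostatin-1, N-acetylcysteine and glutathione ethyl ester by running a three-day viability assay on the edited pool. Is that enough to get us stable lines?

That assay could mislead you twice. Unedited cells partly support knockouts in a pool, and short-term survival does not predict cloning. Your candidates are doubtful too. In pancreatic cancer cells, GCLC loss mainly triggers apoptosis, making ferrostatin-1 an unlikely solution. N-acetylcysteine does not rescue them, and the ester cannot be counted on to replenish glutathione. Mouse lung cells may differ, and reports from different labs disagree, so this plan includes checks.

First, make your starting medium 3 mM in plain reduced glutathione and 100 µM in β-mercaptoethanol. Weigh 46 mg of glutathione per 50 mL, dissolve it in water just before use, and add 91 µL of 55 mM β-mercaptoethanol. Do not omit the latter, or you risk several days of good growth followed by almost no colonies. Whether it would work alone is unknown.

Second, supply both from deposition onwards, including maintenance. I would also begin at electroporation and feed every two to three days, although neither precaution has been tested.

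Third, wait for slow, small colonies, since knockouts grow poorly even with support. Verify them by sequencing and immunoblot. Intracellular glutathione should stay depleted despite supplementation, which suits your probe controls, but confirm that with an independent assay.

Fourth, establish how your cells die. Wash out the supplements and set up four conditions: nothing added, both supplements, 10 µM vitamin E, and 20 µM Q-VD-OPh. Track viability and BODIPY C11 oxidation over 96 hours with a ferroptosis-positive control. If your line resembles the pancreatic ones, the pair will protect fully, Q-VD-OPh partly and vitamin E not at all. Rising lipid peroxides together with vitamin E rescue would mean you should add ferroptosis protection.

Finally, before adopting a different medium, plate 1,000–3,000 null cells per 60 mm dish and compare its colonies with those in the combination after 10 and 17 days.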